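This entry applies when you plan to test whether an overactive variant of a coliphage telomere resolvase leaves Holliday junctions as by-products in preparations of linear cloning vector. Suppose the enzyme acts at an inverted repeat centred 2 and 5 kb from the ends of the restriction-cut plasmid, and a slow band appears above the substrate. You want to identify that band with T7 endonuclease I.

1. Write down 4, 7 and 10 kb for two-arm products, and 2 and 5 kb for single arms. Junctions made by hyperactive TelA mutants can be cut mainly into single arms. With a phage enzyme this is only a risk, but overlooking it could make you dismiss a real junction.
2. Excise and purify the slow band, because leftover substrate would mask the 7 kb product.
3. Check whether the variant still performs ordinary telomere resolution. That reaction also yields 2 and 5 kb pieces, which must not be credited to the nuclease.
4. Treat the purified DNA with 3 units of nuclease at 30 °C for 2 to 10 minutes. Use native agarose so that surviving junction stays visible.
5. Run untreated slow species and nuclease-treated linear substrate alongside. If either contains arm-length fragments, trace their source first, since they would confound the test lane.
6. Judge the loss of the slow band as well as the products. If that loss requires nuclease, linear DNA survives and controls are clean, record support for a branched junction with either set of fragments.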